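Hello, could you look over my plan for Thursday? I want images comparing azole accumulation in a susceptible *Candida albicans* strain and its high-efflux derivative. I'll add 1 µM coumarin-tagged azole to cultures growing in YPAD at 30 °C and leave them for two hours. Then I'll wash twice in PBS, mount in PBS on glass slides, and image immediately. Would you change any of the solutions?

Keep the two hours in YPAD exactly as you have them, and go ahead with PBS afterward. Buffer causes trouble when it is the loading medium: at 1 µM, this probe leaves even susceptible *C. albicans* dark in PBS, with or without glucose. Your cells meet PBS only after loading is complete, and the signal remains visible through washing and mounting.

Here is how I would organize Thursday.

1. Set aside an unstained portion of each culture to show background fluorescence.

2. Stagger the probe additions so that each strain gets two hours and neither waits on the bench for the microscope.

3. Wash twice in PBS to clear away medium and free probe, mount, and image straight away.

4. Look at the susceptible strain first, choose an exposure that does not saturate the detector, and keep it for all slides.

Once the susceptible cells are clearly labeled, you can read darkness in the derivative as lower accumulation. Make up your PBS and run the protocol as written.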